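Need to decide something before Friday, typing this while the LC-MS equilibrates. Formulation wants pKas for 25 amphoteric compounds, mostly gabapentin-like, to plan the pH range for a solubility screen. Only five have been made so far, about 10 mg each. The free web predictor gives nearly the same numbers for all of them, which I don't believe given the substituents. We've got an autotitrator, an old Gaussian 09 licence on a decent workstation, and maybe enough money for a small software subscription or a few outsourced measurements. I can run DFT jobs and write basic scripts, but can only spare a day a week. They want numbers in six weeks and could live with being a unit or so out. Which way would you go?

I would titrate the five you have and use them to calibrate predictions for the other twenty. Skip DFT, because flexible zwitterions could consume your six working days and still miss by over a unit. The predictor may also be right: alkyl or remote substituents should leave values near gabapentin's 3.7 and 10.7.

- In week one, practise on gabapentin. Try 2 mg in 5 mL of 0.15 M KCl at 25 °C, acidify to about pH 2.5, and titrate to 11.5 with carbonate-free 0.05 M KOH under nitrogen. Run a blank and fit the whole curve, since the amine endpoint will be weak.
- In weeks two and three, measure your five in duplicate. Use fresh solutions, as these compounds can form lactams.
- In week four, compare trial versions of ACD/Labs or Chemaxon with your results, correcting acid and amine offsets separately. Subscribe only if one beats the free tool.
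- Keep the last two weeks for repeats and reporting, flagging compounds with extra ionizable groups or nearby electron-withdrawing substituents.

If your titrator cannot reproduce gabapentin within about 0.2 units, or the compounds will not dissolve, spend the money on outsourced small-scale titrations.

On Friday, tell formulation to plan provisionally for pH 2 to 12, with most points near the ends, because zwitterion solubility is fairly flat between the pKas.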